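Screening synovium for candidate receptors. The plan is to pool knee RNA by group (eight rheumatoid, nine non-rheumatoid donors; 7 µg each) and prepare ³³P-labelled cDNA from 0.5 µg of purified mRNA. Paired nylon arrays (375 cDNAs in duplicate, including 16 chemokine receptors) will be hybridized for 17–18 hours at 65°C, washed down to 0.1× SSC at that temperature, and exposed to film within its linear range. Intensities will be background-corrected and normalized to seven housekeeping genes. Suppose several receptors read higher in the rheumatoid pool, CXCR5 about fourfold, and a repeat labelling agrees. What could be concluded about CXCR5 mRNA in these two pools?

Chemokine receptors form a family, so could a relative's cDNA be lighting up the CXCR5 spots? To survive 0.1× SSC at 65°C, a hybrid needs a long, closely matched stretch, roughly 90% identity or better. Other chemokine receptors fall far short of that with CXCR5, so their cDNA would wash off. The film is within its linear range, seven housekeeping genes correct for overall labelling differences, and the repeat argues against a labelling accident. The signal can therefore be taken at face value. CXCR5 mRNA is about four times as abundant, relative to the housekeeping transcripts, in the rheumatoid pool as in the non-rheumatoid pool, making it a good candidate for follow-up.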